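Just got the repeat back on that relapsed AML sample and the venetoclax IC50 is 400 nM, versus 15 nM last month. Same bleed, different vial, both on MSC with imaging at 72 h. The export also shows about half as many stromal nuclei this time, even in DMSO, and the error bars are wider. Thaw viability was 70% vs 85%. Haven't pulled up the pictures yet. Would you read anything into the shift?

I wouldn't read it as resistance yet. Both vials came from one bleed, and losing half the stromal nuclei in DMSO means the assay itself changed. A 27-fold shift is well beyond normal repeat scatter, and less stromal support should, if anything, make blasts more sensitive to venetoclax.

Pull up the DMSO and top-dose images from both runs with segmentation outlines on. I'd look for these, in order:

- The stroma may have retracted into clumps. Primary blasts added in fresh serum-free medium can cause this with one vial and not the next, and the poorer thaw may also have brought more DNA and proteases. Retraction would explain both the missing nuclei and the scatter, and clumps can shelter blasts or make them uncountable.
- The software may be calling rounded stroma or dead cells live blasts, creating a false resistant population. If the monolayer looks intact, check staining, focus and size gates, since reanalysis could rescue the run.
- The sensitive blasts may have died after thawing, leaving a more resistant fraction, such as monocytic cells. Compare absolute live blast counts in DMSO. Evenly sparse stroma would also make me check MSC seeding and passage.

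Stroma-only wells, if you have them, help here. If they look normal, suspect the AML addition, and if they are also sparse, suspect the MSC or the imaging. Look at the raw curves too, because a raised plateau or noisy baseline can move a fitted IC50 a long way. If the images and counts hold up, check the venetoclax stock and dilutions.

If the stroma lifted and you work serum-free, suspend the next vial in assay medium conditioned on separate MSC for three days and spun clear. Add it to the existing medium as one third of the final volume. This can reduce detachment but doesn't always prevent it, so compare with a few fresh-medium wells.

For the repeat, treat the thawed cells with DNase I (100 µg/mL for 15 minutes), strain, remove dead cells if viability is again around 70%, and confirm that the stroma is flat before dosing. Use fresh drug dilutions and include a sensitive line such as MOLM-13, plus blasts without stroma. If clumping recurs, read out by flow with CD45, a viability dye and counting beads.

For now, I'd record 15 nM as provisional and flag the 400 nM run as failing stromal QC, without averaging them.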